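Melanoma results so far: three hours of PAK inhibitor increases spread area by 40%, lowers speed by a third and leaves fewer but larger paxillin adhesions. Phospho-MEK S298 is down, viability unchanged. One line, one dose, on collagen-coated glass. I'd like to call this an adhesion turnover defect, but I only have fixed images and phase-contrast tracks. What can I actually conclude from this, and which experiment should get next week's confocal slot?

You can conclude that the compound increases spreading, slows migration and shifts cells towards fewer, larger adhesions in this line, without killing them. Reduced phospho-MEK S298 supports PAK inhibition, but doesn't show that PAK causes the phenotype. I'd write "consistent with reduced adhesion turnover", since increased growth or fusion could also enlarge adhesions.

Give the slot to live paxillin imaging:

1. Transfect paxillin-EGFP 24 to 48 hours beforehand, plate on the same collagen-coated glass and choose dim cells, because overexpression alters adhesions.
2. Compare vehicle with your current dose at three hours. Add a structurally unrelated PAK inhibitor if time allows.
3. Image the ventral surface every 30 to 60 seconds for an hour at 60x, with low laser power, focus lock and 37°C. Use TIRF if available.
4. Aim for 10 to 15 cells per condition, eventually across three independent experiments.
5. Extract assembly rates, disassembly rates and lifetimes with the Focal Adhesion Analysis Server. Count adhesions that outlast the movie too, or you'll underestimate the effect.

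Slower disassembly and longer lifetimes would justify your claim. If disassembly is normal but growth is greater, stain for phospho-myosin light chain to check contractility.

If you can't get a reporter in time, use interference reflection imaging on the confocal, which needs no label. FRAP can wait, as it measures molecular exchange within adhesions.

Before later claiming that migration needs PAK catalysis, consider that inhibited PAK may act as a scaffold that drives excess PI3K signalling and spreading, even with a second inhibitor. This applies mainly to fibroblasts and varies between labs, so check phospho-AKT in your line and whether the phenotype survives 10 µM LY294002, compared with LY294002 alone.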